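How many things does a mutation take away?

Biochemists test the importance of phosphate attachment by replacing the amino acids that receive it. But replacements beside a docking motif can also loosen a partner protein's hold, probably because the partner touches those neighbouring positions. Several small binding defects add up, and phosphorylation gets the blame.

Yeast geneticists stop a mobile element from inserting into chromosomes by wrecking the gene for its integrase. That protein also encourages recombination, quite apart from its catalytic work. Recombination therefore falls further than blocked insertion alone would explain, as a stable but inactive integrase reveals.

Both alterations remove something extra, and the combined loss is entered under one heading.

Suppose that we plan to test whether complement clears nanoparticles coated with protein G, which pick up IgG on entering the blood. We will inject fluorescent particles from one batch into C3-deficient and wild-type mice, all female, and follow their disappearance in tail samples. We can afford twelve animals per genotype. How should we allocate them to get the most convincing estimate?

Deleting C3 is our version of replacing the phosphate sites or wrecking integrase. The possible extra casualty is the mouse's antibody repertoire, from which each particle gets its coat. If the knockouts provide a poorer coat, clearance will slow and complement will look too important. Putting every animal into a simple two-group comparison would only measure that bias more precisely. For these particles this is a suspicion, borrowed from B-cell depletion by protein A. Unlike the yeast case, a subtler mutation might not help, since any lifelong complement defect could affect antibodies.

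Spend the animals on giving both genotypes the same IgG. Assign six of each to one polyclonal batch and six to buffer, favouring the supplemented groups if six is too few for your assay. Start with 1 mg a day beforehand, a dose that needs validating for particles. Don't substitute a statistical adjustment for total IgG, which misses subclass differences. Report the supplemented genotype gap, with its confidence interval, before attributing anything to C3.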